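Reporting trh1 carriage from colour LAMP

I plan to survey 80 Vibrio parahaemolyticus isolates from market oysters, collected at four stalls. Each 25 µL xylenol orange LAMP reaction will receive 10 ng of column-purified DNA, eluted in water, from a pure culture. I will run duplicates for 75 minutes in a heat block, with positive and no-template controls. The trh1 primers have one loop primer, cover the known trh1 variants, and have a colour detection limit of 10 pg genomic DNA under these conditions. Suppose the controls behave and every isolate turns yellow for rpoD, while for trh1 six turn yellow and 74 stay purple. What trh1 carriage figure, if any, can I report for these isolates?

What we see is a colour change caused by amplification chemistry, and what we want is the presence of a gene, so we should ask whether the sample could separate the two. Xylenol orange can be upset by carried-over buffer or food material, but we are adding column-purified DNA in water from pure cultures. Yellow rpoD reactions show that every extract amplifies and permits the colour change.

Could the 74 purple isolates still hide carriers? A working rpoD assay does not prove that the trh1 assay is sensitive, and having only one loop primer may slow it. However, the 10 pg limit applies to these primers under these conditions, and we load a thousand times that, approaching two million genomes. In a pure culture, the target is not diluted among noncarrying strains. Known variants are covered, leaving only the possibility of an unknown sequence that any primer-based survey accepts.

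In the other direction, 75 minutes gives spurious amplification some opportunity. But the no-template controls stay purple, as do 74 isolates with the same load of the same species' DNA, and sporadic artefacts would hardly land in both duplicates of just six. The related trh2 gene differs enough that cross-amplification is unlikely when LAMP must recognise at least six regions.

That leaves the denominator. Isolates from one stall or oyster may be related, which would matter if we were estimating prevalence across the market. Here we are describing these 80 isolates and have tested every one, so relatedness does not alter the count. Carriage also makes no claim about toxin production.

We can report that trh1 was detected by colour LAMP in 6 of the 80 isolates, a carriage figure of 7.5%. I am confident in that reading for this collection, and we can run the survey as planned.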